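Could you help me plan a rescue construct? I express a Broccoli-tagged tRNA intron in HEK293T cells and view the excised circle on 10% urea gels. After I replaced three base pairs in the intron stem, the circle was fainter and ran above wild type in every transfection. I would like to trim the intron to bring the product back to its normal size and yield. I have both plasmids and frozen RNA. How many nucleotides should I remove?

Most people would first size the shift against a ladder and delete that many bases. That could shorten a circle whose length is already correct. Small circles can stay partly folded in urea, and a few substitutions can slow them reproducibly with the junction unchanged. Shape or base modification is the leading explanation, although neither is proven.

Hold off on cloning, and write out both circle sequences assuming normal cuts. Reverse transcribe your frozen RNA, amplify with divergent primers, which face away from each other in the intron, and sequence across the junctions. Align each read to its own precursor, looking for gained exon bases or lost intron bases. Until then, record only slower migration of undetermined cause.

If the junctions match, they give you nothing to trim. Treat yield separately by calculating circle / (circle + precursor) in each lane across biological replicates, with a loading control to reveal precursor loss. Also stain in vitro transcripts with aptamer dye and then a total RNA stain, since a lower signal ratio in the mutant would suggest misfolded Broccoli.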